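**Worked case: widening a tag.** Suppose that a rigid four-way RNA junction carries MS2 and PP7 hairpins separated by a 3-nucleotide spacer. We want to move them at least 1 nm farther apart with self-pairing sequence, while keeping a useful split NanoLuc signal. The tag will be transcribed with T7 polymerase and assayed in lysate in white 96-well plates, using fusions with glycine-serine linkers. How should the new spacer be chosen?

**Solution.** The piece being lengthened is a stiff helix, and the objects at its ends must meet. In any such arrangement, separation and direction change together, as they do for someone climbing a spiral staircase. Half a circuit puts the climber on the far side, while a whole circuit brings them above their starting point.

Here each stair is a base pair, worth about 0.28 nm and 33 degrees, and it takes two added nucleotides to build. The smallest insert meeting the requirement is eight nucleotides, giving four pairs, 1.1 nm and roughly 130 degrees. Mistaking nucleotides for stairs gives a more reassuring 264 degrees. Yet this insert behaves as a half turn and extinguishes the signal, flexible linkers notwithstanding, probably by holding the enzyme halves on opposing sides. The most economical design would make widening seem impossible.

Choose for phase first and distance second. About 18 added nucleotides give nine pairs and 2.5 nm, and behave as a full turn in this junction, so the light is reduced but survives. Because junction geometry makes the angles approximate, prepare additions of 0, 4, 8, 12, 16, 18, 20 and 22 nucleotides. Fold each complete sequence to verify its pairing, measure signal over the no-RNA background at matched RNA amounts, and take the brightest design beyond the trough.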